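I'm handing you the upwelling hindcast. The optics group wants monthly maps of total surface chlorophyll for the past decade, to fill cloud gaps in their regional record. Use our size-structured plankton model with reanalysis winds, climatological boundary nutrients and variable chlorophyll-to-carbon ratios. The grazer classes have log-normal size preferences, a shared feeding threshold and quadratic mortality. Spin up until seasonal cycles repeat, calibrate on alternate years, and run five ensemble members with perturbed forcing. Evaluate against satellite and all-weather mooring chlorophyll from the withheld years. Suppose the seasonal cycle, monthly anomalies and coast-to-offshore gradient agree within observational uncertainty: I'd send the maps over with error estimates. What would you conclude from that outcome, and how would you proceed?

The intended product is monthly total surface chlorophyll, so each possible weakness matters only insofar as it could corrupt that quantity while escaping the evaluation.

The grazing formulation is one candidate. Size preferences, a shared feeding threshold and quadratic mortality can strongly influence which size classes dominate, and a model can reach the right total with the wrong community. Variable chlorophyll-to-carbon ratios can likewise conceal errors in biomass. These would matter for estimates of size structure or carbon export, but the optics group has requested the same quantity that is being tested directly.

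Climatological boundary nutrients assume that source waters vary little between years, which is not always true in upwelling regions. If that omission were important here, however, it should degrade the monthly anomalies in the withheld years, and those are stipulated to agree. Alternate years are not perfectly independent, but surface chlorophyll responds over days to weeks, so carry-over is unlikely to manufacture that agreement.

The most relevant concern is that satellites test the model under clear skies, whereas the maps will be used under cloud. Cloudy periods can differ in wind, mixing and pigment per cell, so satellite agreement alone would leave the actual application untested. The all-weather moorings sample those missing conditions. They are spatially sparse, but the satellite comparison supplies complementary evidence on the coast-to-offshore pattern. Finally, five forcing perturbations cannot represent every source of model error, but the withheld comparisons already provide an empirical basis for the planned error estimates.

That outcome would support, with reasonably high confidence, the conclusion that the hindcast is fit for filling monthly chlorophyll gaps in this region and decade. The remaining risk of a substantial hidden bias appears low, and the maps should go to the optics group with their error estimates as planned.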